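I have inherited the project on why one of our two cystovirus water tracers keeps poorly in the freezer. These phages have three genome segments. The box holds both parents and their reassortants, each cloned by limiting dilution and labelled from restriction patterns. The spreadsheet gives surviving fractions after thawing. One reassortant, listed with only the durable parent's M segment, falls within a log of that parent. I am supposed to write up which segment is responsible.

My first need is to know what was in the tube that got frozen. Several particles could have founded it, and a digest can miss a second version abundant enough to show in Sanger traces. I will sequence every segment from that passage and from our own parents, looking for paired peaks at several distinguishing positions and for new mutations.

Could a minority produce this much survival? The share required is f = (observed − low)/(high − low), with the parents as low and high, all on a linear scale, and the observation at its lower confidence bound. A stock that is one fifth durable phage would sit only about 0.7 log below the durable parent, so being within a log settles little. I will measure each segment's detection limit with parental blends and dismiss mixture only if f clearly exceeds it.

Next I will replaque, then genotype and freeze several subclones. Disagreement would suggest mixture. Agreement could still reflect a shared mutation, so I also need independent crosses and the reciprocal genotype. For now, my draft will say that M is implicated, with mixture and mutations unexcluded.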